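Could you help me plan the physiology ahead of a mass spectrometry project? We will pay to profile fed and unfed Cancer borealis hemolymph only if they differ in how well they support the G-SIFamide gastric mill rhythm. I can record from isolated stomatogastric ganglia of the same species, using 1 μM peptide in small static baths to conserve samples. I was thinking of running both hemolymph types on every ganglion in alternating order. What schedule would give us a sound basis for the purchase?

Give each ganglion peptide in only one hemolymph type, and base the purchase on a comparison between ganglia. One such incubation largely prevents the peptide from producing the rhythm again after washing. A later test in unfed hemolymph succeeds about a tenth as often, which could distort the difference you are paying to explain. Alternating the order only spreads that loss across both conditions. Nor can you screen for recovery in the usual way, since pyloric acceleration remains and dorsal gastric bursting usually does too.

Here is the schedule I would use.

1. Randomize ganglia to fed or unfed hemolymph. If you want a benchmark of 10 μM in saline, make it a third group, because it also suppresses later responses.
2. Draw fresh hemolymph from donors fed an hour earlier or unfed for at least 24 hours, and keep it chilled.
3. Desheathe the ganglion, surround it with a 300–500 μL petroleum jelly well, and allow at least 30 minutes of rest after isolation.
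4. Incubate for 15 minutes in saline and 15 minutes in saline with 1 μM peptide. This control does not detectably weaken the later response. Handle all incubations alike, as the well can warm by up to 3°C.
5. Run saline over the preparation for 60–90 minutes.
6. Apply the assigned hemolymph alone for 15 minutes, then hemolymph with freshly added 1 μM peptide for another 15.
7. Score a rhythm when inferior cardiac bursts last at least a second and come with pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric firing. The last of these need not join every cycle.
8. Estimate the difference between the groups' response rates, with a confidence interval.

Budget for the extra ganglia, and commission the profiling only if these first exposures support a difference.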